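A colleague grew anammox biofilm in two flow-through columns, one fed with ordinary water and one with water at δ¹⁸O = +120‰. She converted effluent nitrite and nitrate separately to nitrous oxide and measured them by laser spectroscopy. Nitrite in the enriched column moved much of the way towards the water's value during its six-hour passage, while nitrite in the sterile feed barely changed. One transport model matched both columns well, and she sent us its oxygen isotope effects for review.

Such fast labelling of nitrite points to cell-driven oxygen exchange with water. Enrichment magnifies any error in modelling that exchange, and the fitted isotope effects can absorb it while still matching the data. Her joint fit would blend this bias into every estimate, including the combined oxygen effect for nitrate formation.

She should run about four graded waters in triplicate, fit each run alone, and plot each parameter against water δ¹⁸O. Real effects are independent of the label, so pooling requires flat plots. Any persistent trend should be reported as model uncertainty.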